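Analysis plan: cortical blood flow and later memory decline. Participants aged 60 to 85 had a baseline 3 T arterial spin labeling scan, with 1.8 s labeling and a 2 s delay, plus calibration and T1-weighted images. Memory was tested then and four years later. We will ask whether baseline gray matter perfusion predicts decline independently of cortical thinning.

The predictor must first be separated from atrophy. Labeled water enters cerebrospinal fluid (CSF) and lingers there, so correcting only for gray and white matter inflates cortical signal by roughly a tenth, perhaps somewhat less in single-delay perfusion. Because sulci widen as cortex thins, that error could distort the association with memory.

We will therefore resample all three compartment fractions, p, to the perfusion grid and solve for their pure signals, m, by least squares on the difference image in 5×5 neighborhoods:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Perfusion will be quantified from mGM. Follow-up memory will then be regressed on perfusion, baseline memory, age and cortical thickness.

The coefficient mCSF will not be tested as a marker of blood–CSF exchange, since it also collects signal from sulcal arteries.

As the gain in accuracy rests on simplified simulations, we will repeat the analysis without the CSF column, check that the maps differ chiefly beside sulci and ventricles, and report any change in the association. The three-compartment result remains primary.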